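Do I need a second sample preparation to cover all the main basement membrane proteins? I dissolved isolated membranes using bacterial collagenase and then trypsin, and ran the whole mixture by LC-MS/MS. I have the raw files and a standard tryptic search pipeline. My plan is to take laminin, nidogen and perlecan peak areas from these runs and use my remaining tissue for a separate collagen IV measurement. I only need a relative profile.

Search your existing files before spending that tissue, because collagen IV is likely to be one of their biggest signals. You will lose sequence coverage where collagenase chopped up the helix, but a few intense peptides can still contribute a large area. The surviving NC1 domains are the likely source, though this has not been demonstrated.

Keep trypsin specificity, integrate the peptide peaks, and drop cellular contaminants. Express each chain as a percentage of the remaining matrix area, then add the collagen IV chains together. For retinal vessels, anticipate something like 15–20%, well above nidogen 1 though not necessarily above the laminins. Also divide α1 by α2. A value near two is reassuring, and your replicates will show how much variation to allow.

Should the signal be low, examine the NC1 peptides and use centrifugation and microscopy to check any retained digest for residue.

That benchmark has a narrow basis and may not apply to other tissues, spectral counts or preparations that discard the collagenase supernatant. It also does not measure absolute collagen content.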